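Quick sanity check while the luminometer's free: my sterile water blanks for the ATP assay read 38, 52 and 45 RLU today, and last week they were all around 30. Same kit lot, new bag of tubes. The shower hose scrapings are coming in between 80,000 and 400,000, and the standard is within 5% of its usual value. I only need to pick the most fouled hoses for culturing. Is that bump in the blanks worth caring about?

No, carry on. Your highest blank is less than 0.1% of your lowest sample, so a rise of about 15 RLU can't affect which hoses you pick, and the standard shows that the reagent and instrument are behaving. The new tubes could easily account for it through static or a slightly different background glow.

Note the change of bag and rank the hoses as planned, allowing for any differences in scraped area. I'd only compare old and new tubes if the blanks keep climbing into the hundreds or you start measuring nearly clean samples.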